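A fungal geneticist would naturally assume that counting colonies with both parents' drug resistances measures cell fusion. Yet a fused cell must also grow. In species whose nuclei merge early, mutants unable to merge them fuse normally but give few colonies, probably because the fused cells arrest or die.

A yeast geneticist might likewise expect a DNA-cutting enzyme to kill cells. Near a dispensable chromosome end, however, fission yeast can discard the broken tip, acquire a new end and survive, making an efficient enzyme look idle. Both assays record an event only if a separate outcome follows it.

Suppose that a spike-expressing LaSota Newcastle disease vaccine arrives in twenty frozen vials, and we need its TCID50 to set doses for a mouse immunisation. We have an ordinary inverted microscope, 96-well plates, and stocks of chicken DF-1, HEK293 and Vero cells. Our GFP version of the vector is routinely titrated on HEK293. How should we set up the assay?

Infection corresponds to the fusion or the cut, and visible damage to the colony or the death. Infected wells that look healthy will lower the titer, so the mice would receive more than intended. With tenfold dilutions and eight replicates, each overlooked well takes about 25% off the estimate.

As with moving the yeast cut to a lethal site, we can choose conditions where the outcome follows. Those must be known from experience. DF-1 may show nothing despite its chicken origin, and HEK293 may show only isolated rounding with the vaccine, however well it serves for GFP.

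1. Seed adherent Vero at 15,000 cells per well in glutamine-supplemented, serum-free VP-SFM.
2. Next day, replace the medium with 100 µL of diluted vaccine containing 1 µg/mL TPCK-trypsin, giving mocks the same trypsin.
3. Incubate at 37°C, and score aggregates or monolayer disruption on days 4 and 7.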